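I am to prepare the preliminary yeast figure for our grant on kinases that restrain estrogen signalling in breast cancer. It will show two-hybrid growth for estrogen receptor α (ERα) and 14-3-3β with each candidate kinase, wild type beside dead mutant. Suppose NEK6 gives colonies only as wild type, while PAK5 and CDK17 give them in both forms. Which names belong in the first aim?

Above all, I must keep PAK5 and CDK17 in the aim, described as unresolved by yeast. Identical plates can hide different behaviour. Overexpressed in HEK293 cells, active PAK5 increases ERα phosphorylation and recovery by 14-3-3β, and dead PAK5 doesn't. Active CDK17 gives no detectable rise in ERα phosphorylation there. Cutting both on their yeast growth would throw PAK5 away.

A reviewer may ask why dead PAK5 works in yeast. It binds 14-3-3β, so it probably holds bait and prey together without catalysis, although it might instead promote ERα phosphorylation only in human cells. My plan is the same under either explanation.

As a workable test, I'll propose expressing ERα in HEK293 cells alone or with matched levels of active or dead kinase. We would stain immunoprecipitated ERα for phosphoprotein, normalize to its total protein stain, and separately compare ERα pull-down on recombinant 14-3-3β beads. Gains confined to active kinase would mark a candidate.

NEK6 will head the aim as the easiest lead to interpret, and all three kinases will go into that test.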